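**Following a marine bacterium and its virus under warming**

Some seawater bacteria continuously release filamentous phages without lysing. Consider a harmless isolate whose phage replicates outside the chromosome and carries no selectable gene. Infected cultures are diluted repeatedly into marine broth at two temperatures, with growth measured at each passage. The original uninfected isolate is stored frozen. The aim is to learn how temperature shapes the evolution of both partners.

Such infections can disappear during passage because daughters do not always inherit them, even when infection aids growth. Adding about 1% uninfected ancestor per transfer can preserve M13, but other phages require a pilot.

At both temperatures, try several fractions, such as 0%, 1% and 10%, using cells freshly grown from frozen stock. Calculate each as added cells divided by all inoculated cells. Adopt the lowest that retains phage, and apply it to controls also.

Judge retention by regularly spotting cell-free filtrates on susceptible lawns. Vigorous growth can persist without any virus.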